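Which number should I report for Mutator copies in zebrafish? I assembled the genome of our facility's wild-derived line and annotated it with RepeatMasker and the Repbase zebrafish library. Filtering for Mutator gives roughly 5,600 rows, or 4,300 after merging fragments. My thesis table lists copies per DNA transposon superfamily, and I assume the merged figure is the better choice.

Those rows arise when RepeatMasker matches DNA to a library consensus and copies over its classification unexamined. Repbase's zebrafish Mutator entries have lacked recognisable Mutator transposases, so both totals could be wholly unsupported.

Releases change, so test yours. Profile-align six-frame translations of each consensus to trusted Mutator DDE domains, excluding the entries under test. Look for the catalytic triad within its conserved blocks. Count merged copies from passing families, plus relatives linked by termini and target site duplications. Should nothing pass, enter "none confirmed", which does not claim absence, and footnote the raw number.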